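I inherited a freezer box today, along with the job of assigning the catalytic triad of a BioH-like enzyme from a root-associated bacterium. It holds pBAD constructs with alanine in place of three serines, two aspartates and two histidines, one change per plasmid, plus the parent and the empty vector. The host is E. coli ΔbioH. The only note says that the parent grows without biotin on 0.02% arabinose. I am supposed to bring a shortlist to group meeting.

What would a colony actually tell me? It would mean that each cell had made a few hundred biotin molecules. With the promoter induced, even an enzyme missing its serine might manage that. So I first need to learn whether the parent complements on leaky expression alone, because that is where I want to score.

I'll use M9 with antibiotic, 0.2% glycerol and 0.05% vitamin-free Casamino acids. Two biotin-free batches get 0.1 U/mL avidin, and just one of them gets 0.02% arabinose. A third gets biotin alone as my viability check.

If the parent grows well uninduced and the vector stays blank, I'll shortlist every viable mutant that fails there, including any that arabinose rescues. A rescued serine mutant could well be the nucleophile mutant, and the triad members need not behave alike.

If the parent fails, I'll raise arabinose only until it complements. If all the mutants grow, I'll try glucose to lower expression and retest the parent.

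Plates can't exclude instability, so assignments must await folding checks and purified-enzyme comparisons at 3, 10, 30 and 100 nM.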